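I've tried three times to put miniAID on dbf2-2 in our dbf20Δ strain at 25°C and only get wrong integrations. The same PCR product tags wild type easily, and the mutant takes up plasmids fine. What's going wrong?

Most likely the correct integrants are dead. Without Dbf20, the already weakened Dbf2-2 protein is essential, and even one C-terminal miniAID can finish it off without auxin or OsTIR1 induction, leaving only wrong integrations.

Introduce the dominant CDC14-TAB6-1 allele first, then tag and sequence to confirm the mutation survived. It loosens Cdc14's nucleolar anchoring, partly bypassing Dbf2. With 3×miniAID and GAL-OsTIR1, clones should grow well at 30°C but fail on galactose plus auxin. Depleted cells can still exit mitosis, so monitor budding and carry the bypass in every control.

To confirm lethality, especially outside W303, transform your strain while it carries a URA3 DBF20 plasmid. Correct integrants should fail on 5-FOA, while the untagged parent grows.

If you need a clean arrest, I'd tag wild-type DBF2 in dbf20Δ with OsTIR1 and check for a telophase arrest in 500 µM auxin. That strain is worth starting now, since your PCR product already works.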